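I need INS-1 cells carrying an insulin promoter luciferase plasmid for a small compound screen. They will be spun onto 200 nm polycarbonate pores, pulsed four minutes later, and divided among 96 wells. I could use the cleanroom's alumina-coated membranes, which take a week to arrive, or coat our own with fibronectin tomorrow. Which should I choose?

Either route asks cells to form a working contact almost on arrival. Force can position them, but closing the last gaps probably takes adhesion, and a material that holds cells well after hours may do little in minutes.

Fibronectin's success in longer cultures therefore tells me little about my four minutes. If few cells take up the reporter, each well will be faint, and real compound effects could vanish into noise.

I will wait for the cleanroom. The spin does not make surfaces interchangeable: INS-1 cells get very little plasmid on bare or PVP-coated polycarbonate, and the limited evidence puts fibronectin with them. Alumina does dramatically better, probably by sealing earlier. I will specify about 12 nm, deposited at 90 °C by atomic layer deposition, then confirm uptake of labelled plasmid at my four-minute delay before filling a plate.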